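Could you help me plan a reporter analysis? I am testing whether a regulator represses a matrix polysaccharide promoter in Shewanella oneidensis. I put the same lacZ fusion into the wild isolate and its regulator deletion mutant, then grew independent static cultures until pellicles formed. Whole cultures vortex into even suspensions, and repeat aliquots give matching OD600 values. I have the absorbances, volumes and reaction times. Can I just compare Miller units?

Your strains disperse evenly with their matrix genes intact. Extra backgrounds matter when someone deletes a biosynthesis gene to stop clumping, because that deletion can alter the regulator's effect. You are already measuring matrix-producing cells, so your pair is sufficient.

Go ahead and calculate 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600) for each culture. Compare log activities with a t test across independent cultures, and report the fold change and absolute difference. Higher activity in the mutant supports repression, direct or indirect, under these conditions.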